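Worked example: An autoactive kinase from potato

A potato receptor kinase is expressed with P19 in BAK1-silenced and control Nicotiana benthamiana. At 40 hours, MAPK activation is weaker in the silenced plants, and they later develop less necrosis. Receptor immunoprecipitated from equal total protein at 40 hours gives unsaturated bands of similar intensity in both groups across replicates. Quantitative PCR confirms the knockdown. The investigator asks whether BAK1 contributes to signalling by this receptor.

Responses of this kind arise from both the quantity of receptor in a leaf and how effectively each molecule signals. Silencing a co-receptor sometimes changes the quantity. SOBIR1, for example, becomes scarcer when BAK1 homologues are silenced, although its kinase-dead form accumulates well. In such a case, separating the two explanations requires dominant-negative co-receptor variants and a measurement of phosphorylation per unit of receptor.

Here, equal inputs yielded similar receptor bands at the very time that MAPK activation differed. Receptor shortage therefore does not explain the weaker response, and the knockdown can be read in the ordinary way.

Normalise the activated MAPK signal to a loading control, and compare this value and the necrosis scores between groups, treating plants as replicates and accounting for experimental batch. Present the receptor blot and knockdown confirmation alongside them. If the differences are consistent, conclude that the silenced BAK1 homologues are needed for full signalling. As with any silencing construct, check whether related SERK genes are also targeted. The result does not identify which kinase phosphorylates which.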